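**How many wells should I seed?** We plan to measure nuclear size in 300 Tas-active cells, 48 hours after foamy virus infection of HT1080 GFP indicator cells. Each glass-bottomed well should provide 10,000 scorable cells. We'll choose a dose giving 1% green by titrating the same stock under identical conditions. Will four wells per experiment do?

**Accepted answer:** Your titer rests on a downstream response, and such measures omit anything that stops short of responding. Kidney cells on chips, for example, can die without releasing more of the injury marker KIM-1. In your line, only about 10% of cells marked by a constitutive viral reporter activate the indicator at two days, and a Tas-linked reporter hides the remainder.

That would spoil your arithmetic if you were converting total infections into green cells, or the reverse. But you want Tas-active cells and are setting the dose by counting exactly those. However many silent or defective infections accompany them, 1% of 40,000 is about 400. Seed the four wells and measure your 300.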